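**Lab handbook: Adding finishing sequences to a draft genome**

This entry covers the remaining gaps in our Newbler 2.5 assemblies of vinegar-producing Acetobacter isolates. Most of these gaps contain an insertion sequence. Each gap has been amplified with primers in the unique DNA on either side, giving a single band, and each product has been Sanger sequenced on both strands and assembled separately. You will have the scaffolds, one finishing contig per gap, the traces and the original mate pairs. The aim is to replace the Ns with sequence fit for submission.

Use a standard end-to-end overlap merge. Mismatching tips have to be tolerated and trimmed when a bridge is a collapsed repeat, built from reads from several loci and ending in the flank of just one. Each of our finishing contigs comes from one amplified locus, so its ends belong to that gap, however often the element occurs elsewhere.

1. **Review the traces.** Remove poor base calls from the read ends before accepting the consensus. Base this on quality scores, so that real disagreements with the scaffold remain visible.

2. **Align each finishing contig with its own two flanks.** The primers already identify the locus. Check that the contig lies in the expected orientation, which helps catch labelling mistakes.

3. **Require nearly identical overlaps that reach the ends.** Both sequences describe the same stretch of chromosome and should agree throughout. Each overlap must include unique DNA, since a match within the insertion sequence alone does not establish position.

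4. **Stop if a high-quality end fails to align.** Do not cut it off to force a join. It may indicate mispriming, a swapped tube or an error in the draft, so examine the underlying reads and repeat the PCR if needed.

5. **Merge with each overlap represented once.** The product includes DNA already present in the flanks, and pasting it whole over the Ns would duplicate those bases. Settle isolated differences from the traces and reads, remembering that 454 data are prone to homopolymer errors.

6. **Check the lengths.** The distance between the primer sites should match the band, and the added sequence should roughly match the mate-pair estimate. A large discrepancy suggests a missing segment or the wrong product.

7. **Remap the original pairs.** Continuous coverage and correctly spaced, uniquely anchored pairs provide support that is independent of the PCR.

8. **Record the edit.** File the coordinates, primers and traces so that a colleague can verify the closure.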